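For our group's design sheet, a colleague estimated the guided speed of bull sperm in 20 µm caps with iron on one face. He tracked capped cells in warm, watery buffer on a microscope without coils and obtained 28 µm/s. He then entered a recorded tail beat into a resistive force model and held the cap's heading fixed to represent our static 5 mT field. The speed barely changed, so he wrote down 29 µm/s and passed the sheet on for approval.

The entry of 29 µm/s is likely to be more than a third too low. The model replays the same beat however the head is held, so it can gain only a few percent from removing side-to-side rotation. A living flagellum responds to constraints. Capped bull sperm swim about 1.6 times faster at 5 mT with the same beat frequency, probably through a change in waveform.

He should enter 1.6 × 28, or about 45 µm/s, and mark it provisional, since the evidence is limited and the mechanism is inferred.

Before approval, he should film the caps with the field on and off for three seconds at about 500 frames per second. Smoothing positions over 0.1 seconds gives path speed, v, and tail curvature gives frequency, f. He should look for steady f and increased distance per beat, v/f. Toggling the field on one cell will test reversibility, while watching empty caps will test for magnetic pulling. The measured guided speed should then replace the estimate.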